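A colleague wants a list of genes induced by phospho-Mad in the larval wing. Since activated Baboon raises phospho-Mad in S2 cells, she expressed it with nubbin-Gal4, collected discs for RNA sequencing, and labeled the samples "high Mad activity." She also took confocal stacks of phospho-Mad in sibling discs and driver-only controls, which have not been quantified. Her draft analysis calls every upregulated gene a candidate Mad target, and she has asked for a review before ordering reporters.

The label "high Mad activity" needs checking first, because it could be backward. The pouch already makes phospho-Mad through Thickveins, which needs the type II receptor Punt. Excess Baboon probably competes for Punt, while its preferred substrate, dSmad2, limits its direct action on Mad. Unstimulated S2 cells have little baseline and reveal only the gain. If the discs suffer a net loss, true Mad-induced genes will be among those going down.

Proceed in this order.

1. Write separate expectations for surviving Thickveins signal and direct Baboon output. With strong expression and normal dSmad2, expect their sum to fall.
2. Quantify the stacks within the mapped driver domain. Look for loss near the central stripes and gain at the lateral edges. Use endogenous signal outside the domain to verify staining, and add thickveins RNAi as a reference for loss.
3. Co-express Punt with Baboon, alongside Punt alone. Restored or excessive signal only in the combination supports titration. It is not proof, since Punt might also boost Baboon.
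4. Deplete dSmad2 with and without Baboon to uncover direct output. Use RNAi or a protein null, because a missense protein may still compete. Repeat with thickveins knocked down to see whether the signal persists.
5. Relabel the sequencing samples by their measured phospho-Mad. Baboon also activates dSmad2, so merely reversing the gene list is unsafe. Favor candidates that fall with thickveins RNAi and rise with activated Thickveins.
6. Consult baboon mutants before making claims about normal regulation, and keep conclusions to the stage sampled. Adult wings cannot establish the direction of the larval signal.

The evidence for this kind of suppression is limited and qualitative, so her own images should decide the label. The reporter order should wait for them.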